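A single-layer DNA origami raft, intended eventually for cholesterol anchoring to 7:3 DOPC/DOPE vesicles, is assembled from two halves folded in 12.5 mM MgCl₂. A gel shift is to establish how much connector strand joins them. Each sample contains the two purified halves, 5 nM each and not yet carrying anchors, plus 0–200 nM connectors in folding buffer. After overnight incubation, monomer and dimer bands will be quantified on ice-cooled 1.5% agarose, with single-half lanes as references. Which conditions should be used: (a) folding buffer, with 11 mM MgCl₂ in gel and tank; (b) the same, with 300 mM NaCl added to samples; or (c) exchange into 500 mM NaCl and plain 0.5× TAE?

Each half at 5 nM carries roughly 15,000 phosphates if built on a standard scaffold, so the two together contribute about 0.15 mM. Magnesium at 12.5 mM is in large excess, and even the highest connector concentration will scarcely change that. The halves have already folded in this buffer, and 11 mM in the gel and tank keeps them in nearly the same environment during separation. Any usual 1 mM EDTA removes only a small fraction.

The case for sodium comes from the later membrane work, where magnesium can promote nonspecific adsorption to zwitterionic lipids and cholesterol anchors can drive aggregation. These samples contain neither lipids nor anchors. Adding 300 mM NaCl would introduce competition with magnesium and make the samples much more conductive than the gel, potentially distorting bands. Exchange into 500 mM NaCl might preserve the rafts in the tube, but it adds handling losses, and plain 0.5× TAE would then drop them into low salt without magnesium. Joints could loosen during the run, understating the amount of dimer.

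The connector series reaches a fortyfold excess over each half. At the upper end, separate connector copies could occupy both partners and suppress joining, but the titration would show this as a falling dimer fraction, which is part of the answer being sought. Blunt-end stacking could produce dimers without connectors, but the zero-connector sample measures that background and the single-half lanes reveal self-association. At 5 nM, plausible association rates of 10⁴ to 10⁵ per molar per second give joining times from about half an hour to several hours, so overnight incubation is reasonable. A 10 µL load contains a few hundred nanograms of origami, ample for quantification, and the ice bath addresses heating from the magnesium-containing buffer.

Use option (a), with samples in folding buffer and 11 mM MgCl₂ in both gel and tank.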